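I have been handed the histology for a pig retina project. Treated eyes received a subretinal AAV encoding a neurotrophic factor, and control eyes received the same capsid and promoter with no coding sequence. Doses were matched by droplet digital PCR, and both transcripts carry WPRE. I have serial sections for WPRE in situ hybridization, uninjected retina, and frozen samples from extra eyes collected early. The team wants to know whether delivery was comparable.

Ordinarily I would compare staining density, but that could make well-injected control eyes look underdosed. RNA without an open reading frame tends to appear as faint puncta, while coding RNA fills cells. Nuclear retention or faster decay is the likely reason. I will write down now that I expect weaker controls.

My main measure will be how far the labeling extends. Using pilot sections and uninjected retina, I will set a threshold that catches isolated puncta. Across serial sections, I will outline the territory containing labeled cells, then divide its area within the target by the total target area. Counting positive pixels would bring cell filling back into the answer. For a quantitative claim of equal delivery, I will measure vector DNA in the early samples.

I will not normalize outcomes to density or reject eyes by a shared intensity cutoff. Missing or misplaced labeling is what needs investigating.

The evidence for this expectation is narrow and comes from brain, and these safeguards are unvalidated. I will therefore check the pattern in retina at high magnification with a nuclear counterstain.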